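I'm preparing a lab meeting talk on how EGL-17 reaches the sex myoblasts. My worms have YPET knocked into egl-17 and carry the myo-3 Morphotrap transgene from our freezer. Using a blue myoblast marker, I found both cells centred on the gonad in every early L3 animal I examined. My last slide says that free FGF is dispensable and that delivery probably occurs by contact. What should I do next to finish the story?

Hold that slide, because Morphotrap can leave EGL-17::YPET uncaptured even though it recognises the tag. Check whether YPET collects on the muscles. If it does not, express the receptor isoform EGL-15(5A) there, using a single copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. Confirm that ligand appears on muscles near the source only with this sink. Then verify depletion by comparing ligand in correctly positioned, stage-matched myoblasts against controls. Expect only about half the cells to be misplaced, since depletion is partial and a little FGF can be enough to guide the rest.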